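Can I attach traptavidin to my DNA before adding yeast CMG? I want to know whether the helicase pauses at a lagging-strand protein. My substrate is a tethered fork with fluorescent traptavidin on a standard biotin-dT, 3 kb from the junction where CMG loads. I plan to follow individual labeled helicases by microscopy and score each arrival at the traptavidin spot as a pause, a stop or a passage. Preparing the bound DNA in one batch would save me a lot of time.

Each of your traces comes from a helicase that has already loaded, started moving and traveled to the obstacle. You score its behavior on arrival, so molecules that fail to load never enter the denominator.

Pre-binding causes trouble in bulk assays on short forks. There, a lagging-strand traptavidin present during CMG loading can halve the final yield. Because that yield combines loading and translocation, the loss is easily mistaken for stalling, and the fix is to load CMG before adding the roadblock.

Your traptavidin sits 3 kb from the loading site, and you watch each encounter directly. The ambiguity therefore doesn't arise, and reversing the order would only add a binding step to verify in the flow cell.

Score encounters where the traptavidin signal is present as CMG arrives. Report the fractions that pass, pause or stop, and compare the time taken to cross that position with the time taken over equal stretches of bare DNA. Go ahead and prepare your pre-bound batch as planned.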